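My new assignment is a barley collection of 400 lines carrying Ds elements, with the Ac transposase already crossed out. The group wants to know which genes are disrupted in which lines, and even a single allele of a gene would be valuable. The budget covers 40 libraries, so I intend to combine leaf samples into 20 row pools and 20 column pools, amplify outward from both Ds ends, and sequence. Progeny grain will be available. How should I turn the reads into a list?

I should make provisional calls from either end, by presence in one row and one column, and measure how trustworthy the weak calls are before fixing any filter.

My reason comes from maize Mutator libraries made by high-cycle nested PCR. There, about a quarter of sites have reads from just one end, and different insertions span a several-hundredfold range, which I suspect reflects amplification efficiency. Yet an insertion seen in both of its pools usually gives counts within twofold. Insisting on two junctions loses that quarter, and insisting on heterozygote-like abundance loses the faint sites. Barley Ds could be more even than this or less, so I need my own figures.

First, I will sample leaves from opposite sides of each plant, one for the row and one for the column. With luck these represent independent lineages, so that any stray somatic event enters just one pool.

Second, I will bring both ends to one coordinate. Ds duplicates eight bases, so reverse-read starts move seven bases left. I will record each site's end ratio and the overall share of one-ended sites, then sum the ends and normalize by each pool's total reads.

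Third, I will assign each site found in exactly one row and one column to the line at their crossing. I will not require matching counts, as even in maize they sometimes differ tenfold. Sites confined to rows or to columns stay off the list as possible somatic events, and sites in several of both go for genotyping.

Fourth, I will count the one-ended or weak calls and run locus-specific PCR on about 20, together with a similar number of strong, two-ended calls. I will use several progeny per call, since one seedling might not inherit a real insertion.

Similar confirmation rates will mean I keep the whole class. If the weak calls do clearly worse, I will list only those I confirm individually.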